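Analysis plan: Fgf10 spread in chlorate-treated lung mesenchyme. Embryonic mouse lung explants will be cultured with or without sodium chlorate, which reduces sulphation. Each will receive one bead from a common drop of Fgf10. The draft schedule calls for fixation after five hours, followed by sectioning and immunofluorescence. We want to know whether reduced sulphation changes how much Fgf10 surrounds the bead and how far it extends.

Measure the Fgf10 on every bead, and add parallel fixations at one and two hours. Tissue can alter a bead's release rate or its protein's stability, so equal loading does not guarantee equal sources. A bead may lose about half its signal within hours, and a gradient that began above control can finish far below it.

We will quantify a thin band just inside each bead's edge, adding a shorter exposure for all groups if it saturates. Tissue will be measured in 10 µm rings out to 200 µm. Both readings will have blank-bead background subtracted and be scaled to one shared reference.

Bead signal will be analysed first, by treatment-by-time ANOVA with confidence intervals. Differences in profile area and decay will be attributed to tissue only where beads match. Otherwise we will report depletion and use earlier, matched times. If none exist, we will state that source and tissue effects are inseparable. We will not divide by final bead signal, since gradients also reflect earlier output. Evidence on timing is narrow, so a pilot will check our window.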